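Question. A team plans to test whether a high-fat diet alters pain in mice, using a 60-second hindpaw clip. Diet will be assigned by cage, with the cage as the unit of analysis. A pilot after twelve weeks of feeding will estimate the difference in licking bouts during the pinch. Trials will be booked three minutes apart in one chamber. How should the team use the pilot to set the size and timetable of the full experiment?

Model answer. Treating cage mates as independent is a common error, but the cage is already the unit here.

A power calculation also assumes that its outcome moves steadily with the quantity of interest. That is doubtful when the outcome is one behavior among alternatives. As a reaction strengthens, another behavior may occupy its time, so that a large underlying change produces a small or reversed difference.

In the clip assay, intense responders can shake the paw more and lick less, probably because the two interfere. Support for this is slight and does not come from dietary work, so the pilot must check for it. If it occurs, the team might calculate an enormous sample for an apparently tiny effect, or carefully power an experiment that reports sensitization as analgesia. Additional cages would not correct the sign.

The pilot should therefore time shaking as well as licking, and follow each mouse for about five minutes after clip removal, when sensitized animals continue licking and controls soon stop. Individual timelines should help show whether shaking is replacing licking. Three-minute slots are too short: allow about ten minutes for baseline, pinch, recovery and cleaning. Then use the variation between cages to size the experiment for the smallest worthwhile change in each of three main outcomes: shaking during the pinch, licking during it, and licking afterward.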